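Anyone used to liposomes would assume that warmth helps load a drug into vesicles. I read, though, that niosomes, made from surfactant and cholesterol, capture less doxorubicin hot than at room temperature. Heating probably runs down the stored gradient that accumulates the drug.

A microbiologist might equally expect a generous inoculum to build a thick biofilm. Yet the gum bacterium *Porphyromonas gingivalis*, grown alone on plastic, can establish well from few cells and fail from many. The reason is unknown, so all I can say they share is that the gentler choice can win.

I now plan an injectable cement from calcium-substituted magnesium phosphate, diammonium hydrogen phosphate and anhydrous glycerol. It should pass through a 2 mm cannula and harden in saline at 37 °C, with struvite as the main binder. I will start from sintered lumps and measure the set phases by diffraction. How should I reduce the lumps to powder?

Milling time is my version of temperature or inoculum, a dial that I would turn up without asking what else it changes. Besides exposing surface, it narrows the passages through which this paste must take up water. I could lose the binder and abandon a sound composition.

With plain Mg3(PO4)2 in glycerol, grinding to 3–4 µm adds nothing to conversion and can leave almost no struvite. The less hydrated dittmarite forms instead, even in small samples, probably for want of water. With calcium present I can only suspect this.

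I will stop the main batch near 13 µm and take just a portion to 3–4 µm. At fixed salt and glycerol contents, I will compare coarse, fine and a 3:1 coarse-to-fine blend for injection force and for phases at three and seven days. Coarse is my default, with the blend next if the cannula demands it.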